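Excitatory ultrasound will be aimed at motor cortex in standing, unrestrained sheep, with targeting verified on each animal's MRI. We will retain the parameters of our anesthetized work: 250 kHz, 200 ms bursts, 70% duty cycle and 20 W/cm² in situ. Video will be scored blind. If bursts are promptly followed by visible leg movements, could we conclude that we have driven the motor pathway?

Poor aim is the usual objection, and the individual MRI answers it.

My concern is that a stimulus validated in unresponsive subjects is being applied to alert ones. Waking gives any stimulus a second route to movement, since the subject can now react to receiving it. Your scorers would count a flinch as an evoked response, and you would overstate cortical excitation.

Awake sheep commonly shake their heads or move suddenly at this intensity, for unknown reasons, even when tissue is unharmed. At tolerated doses, excitation is not expected to move a limb visibly, so suspect disturbance first. Give each sheep five test bursts beforehand, reducing the intensity and repeating until it remains calm. Expect half or more to need about 5 W/cm², a level at which suppressive pulsing still has measurable effects. Then look for excitation by electromyography, randomizing on-target sessions with no-ultrasound sessions and off-target ones at that animal's own intensity.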